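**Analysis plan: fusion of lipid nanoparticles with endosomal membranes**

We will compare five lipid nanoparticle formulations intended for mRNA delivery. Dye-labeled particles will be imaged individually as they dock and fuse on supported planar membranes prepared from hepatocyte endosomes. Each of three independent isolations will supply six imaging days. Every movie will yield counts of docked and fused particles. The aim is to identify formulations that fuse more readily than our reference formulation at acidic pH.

**Eligible material.** Only endosomes held at 4 °C, never frozen and no more than two weeks old will be used. Preparers will receive this instruction before isolation. Customary storage at −80 °C is excluded because thawed endosomes can produce defective bilayers that retain docking while losing fusion, making good formulations appear inactive.

**Session acceptance.** Membranes will be formed as needed. Starting on the isolation day, every session must show a smooth membrane and fusion of the reference formulation. Docking alone will not qualify a session. If reference fusion collapses, we will inspect the membrane and review the storage history.

**Outcome.** Efficiency will equal fused particles divided by docked particles. Each formulation's efficiency will be divided by the reference efficiency from the same day and isolation. Isolations will serve as biological replicates.

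**Counts and limits.** We provisionally allow for roughly 25% less fusion in late sessions, requiring about a third more docked particles. This allowance will never be used to correct data. Storage behavior is not established for nanoparticles, so we will track the reference and replace any preparation that declines substantially more.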